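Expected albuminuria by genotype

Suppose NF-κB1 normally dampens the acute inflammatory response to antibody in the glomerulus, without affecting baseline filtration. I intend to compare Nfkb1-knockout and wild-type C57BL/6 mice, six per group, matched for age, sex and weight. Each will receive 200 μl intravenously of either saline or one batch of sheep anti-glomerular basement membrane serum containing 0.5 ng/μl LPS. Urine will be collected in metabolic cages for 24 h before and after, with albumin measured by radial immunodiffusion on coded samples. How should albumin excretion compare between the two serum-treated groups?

The serum-treated knockouts should excrete more albumin than the serum-treated wild types in the 24 h after injection. Both should rise above their own baselines, while the saline groups should stay low and similar to each other.

The sheep antibody binds the glomerular basement membrane quickly, and the accompanying 100 ng of LPS amplifies the cytokine release and neutrophil recruitment that damage the filter. If NF-κB1 normally restrains this response, removing it should allow more inflammation and more leakage.

Could the knockouts simply bind more antibody? That would require appreciably different delivery to the glomeruli or a different amount of target antigen. Here, weight-matched mice receive the same intravenous dose of one batch, the target is a constitutive structural matrix, and baseline filtration is unaffected. Much of the binding also occurs before inflammation develops. There is therefore little reason to expect unequal deposition, and greater albuminuria would reasonably be read as a stronger response to the same challenge. The premise predicts the direction of the difference, though not its size.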